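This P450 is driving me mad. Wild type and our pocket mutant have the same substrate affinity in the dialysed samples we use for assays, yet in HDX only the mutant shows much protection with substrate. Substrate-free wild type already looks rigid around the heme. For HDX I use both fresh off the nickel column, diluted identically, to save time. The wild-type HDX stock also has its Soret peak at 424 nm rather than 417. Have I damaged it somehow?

Probably not. Your wild type almost certainly still has imidazole from the nickel column bound to its heme iron. Nitrogen ligation moves the Soret peak from about 417 to 424 nm, and it can both rigidify the pocket and compete with substrate. Your "substrate-free" sample is therefore already ligand-bound, leaving little extra protection to see. Identical dilution gives equal carryover, but that only cancels if both proteins respond to it equally. The mutant presumably binds imidazole more weakly, and dialysis removes it from both, which is why the assay affinities agree.

The quickest test is to desalt a little wild-type stock and rescan it. A return to 417 nm, reversed by adding imidazole back, settles it. Dilution alone is often insufficient, since a 250 mM eluate diluted twentyfold still contains 12.5 mM.

For the next HDX run:

- Dialyse both proteins just as you do for the assays, ideally in the same beaker. If time is tight, use SEC or two successive desalting columns, because one pass can leave enough imidazole to matter.
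- Confirm that both stocks are at about 417 nm, then check that substrate gives the same spectral response as in your assays, usually a shift toward 390 nm.
- Keep free substrate at ten times Kd or more after dilution into D2O, solubility permitting, and match the solvent in the controls.
- Repeat both states for both proteins, as the mutant may have been partly occupied too.

If the peak stays at 424 nm, dialyse longer with another buffer change, then run a reduced CO difference spectrum alongside your assay sample. A peak near 450 nm means the thiolate ligation is intact, whereas substantially more 420 nm species would justify a fresh prep. For future preps, eluting with histidine instead of imidazole largely avoids the problem, though you should still exchange the buffer.

Keep the existing wild-type data, which may make a useful imidazole-bound comparison once you have the true substrate-free state.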